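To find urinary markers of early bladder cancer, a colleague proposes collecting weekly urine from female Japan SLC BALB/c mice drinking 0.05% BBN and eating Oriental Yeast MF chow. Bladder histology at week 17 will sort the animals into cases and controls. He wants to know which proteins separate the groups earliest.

Most such females develop invasive cancer of the renal pelvis or ureter, and few develop bladder cancer. Urine passes all these sites, so many of his controls would supply samples from a cancerous tract. The same tumors probably cause the marked wasting and early deaths he should expect. Purified AIN-93G without added alanine prevents almost all upper tract cancer to week 17, but not bladder cancer, so feed must be standardized. Classifying these females requires sectioning both pelves, both entire ureters and the bladder. For bladder markers, he should switch to C57BL/6J males.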